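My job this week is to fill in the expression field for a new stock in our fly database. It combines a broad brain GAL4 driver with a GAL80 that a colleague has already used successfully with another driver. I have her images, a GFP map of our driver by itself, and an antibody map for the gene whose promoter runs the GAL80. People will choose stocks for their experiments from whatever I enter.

A green neuron in this stock is one where some GAL4 remains unbound by GAL80. Two separate transgenes set those amounts, cell by cell. My colleague's images therefore show only that there was enough GAL80 for her driver, and the antibody map shows only where some is likely to be made. Subtracting either from our map could erase cells that still express.

Clock neurons illustrate this. Pdf-GAL80 shuts down DvPdf-GAL4 in PDF cells, whereas a single Cry-GAL80 spares the CRY-containing PDF s-LNvs while silencing the fifth s-LNv and CRY-positive LNd. Too little GAL80 is the likely reason, though that is unmeasured.

My draft will mark antibody-negative cells as retained, moderately driven positive cells as lost, and strongly driven positive cells as doubtful. Before entering anything, I will dissect the stock alongside GAL80-free siblings, counterstain to establish cell identities, and follow each group's projections, since a single missing soma is easily miscounted. My entry will state the observed cells, insertions and copy number. Any version with extra GAL80 will need fresh imaging.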